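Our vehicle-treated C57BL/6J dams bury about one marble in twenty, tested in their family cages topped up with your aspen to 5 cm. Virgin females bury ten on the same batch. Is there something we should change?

Yes, test each dam away from her litter. Nursing C57BL/6J dams bury almost nothing with their pups present, whether the cage is familiar or new, so a fresh cage won't help if the pups come too. The virgins' score suggests that the aspen and depth are fine.

1. Let the family settle for 30 to 60 minutes after any transport, testing on a fixed postpartum day and at a consistent time, with litters evened out to about six.
2. Fill a clean cage with 5 cm of the same aspen and level it. Use the same cage size for every animal.
3. Move the dam in alone for 30 minutes with a lid on and no food, water or nesting material. Keep the pups warm in their nest in another room, where she can't hear their ultrasonic calls.
4. Relevel the aspen, lay out 20 marbles in a four by five grid and give her 20 minutes, then return her immediately. Hold separation time constant.
5. Film the session and photograph from above. Have someone blind to group count marbles that are at least two thirds covered.

Try this with about six untested dams and six virgins, handled identically. The size of the rise may vary between labs, and dams needn't match virgins, but they must sit well above zero. Your current scores leave no room to detect a drug reducing burying, so do this before treating more animals. If pups must stay, choose another primary outcome for such a drug.

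If counts stay low, the video should help separate the remaining causes. Pacing and jumping at the lid suggest she hasn't settled, so check that the pups are out of earshot and try 10 to 15 minutes more acclimation, for all groups. Freezing or sitting still suggests handling or vehicle effects, so compare with undosed dams, use tunnel handling, and check for ethanol or a high DMSO concentration in the vehicle.

Dams that explore normally but barely dig may simply bury little at that stage of lactation. In that case, pilot another postpartum day or use time spent digging as the readout. Keep the family cage results separate, and report the new data as burying during pup separation, which may differ from baseline anxiety.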